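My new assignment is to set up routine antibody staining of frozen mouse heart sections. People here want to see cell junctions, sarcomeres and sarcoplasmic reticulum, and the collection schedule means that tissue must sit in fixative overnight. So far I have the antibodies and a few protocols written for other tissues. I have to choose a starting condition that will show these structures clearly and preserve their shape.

My default will be 3% glyoxal in PBS alone: 7.5 mL of 40% stock plus 92.5 mL PBS. Cell and brain protocols make acetic acid look essential, but in myocardium a little can cut junctional contrast several-fold, and the concentrated recipe shrinks fibers and loses sarcomere staining. Acid and ethanol are therefore variables that I'll test separately. Since support is limited and not every target benefits, I'll compare peak-to-valley intensity for each antibody with brief as well as overnight paraformaldehyde. Overnight paraformaldehyde alone is too easy to beat.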